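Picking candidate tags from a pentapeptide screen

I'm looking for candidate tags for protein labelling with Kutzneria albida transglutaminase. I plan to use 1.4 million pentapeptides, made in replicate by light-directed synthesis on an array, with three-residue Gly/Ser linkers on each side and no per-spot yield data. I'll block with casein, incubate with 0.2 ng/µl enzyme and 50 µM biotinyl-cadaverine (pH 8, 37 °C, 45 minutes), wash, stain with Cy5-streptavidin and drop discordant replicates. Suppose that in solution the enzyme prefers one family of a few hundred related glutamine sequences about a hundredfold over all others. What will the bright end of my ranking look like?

Transglutaminase couples biotinyl-cadaverine to glutamine, so a spot's brightness reflects the amount of accessible peptide multiplied by the fraction that reacts. With enzyme at roughly 10 nM for 45 minutes, weak substrates should remain far from completion, preserving the contrast with good ones.

Uneven synthesis or tethering could reorder the spots, but to displace the preferred family they would have to offset a hundredfold advantage. Yields among peptides this short are more likely to differ by a few-fold, and all share the same flexible linkers, which ease access to the enzyme. Dropping discordant replicates removes local defects, although sequence-dependent yield differences will remain.

The bright end should therefore be dominated by the preferred family, appearing as up to a few hundred related glutamine sequences with a recognizable shared motif, well above the bulk of the array. Their order within that group will be less reliable, because yield differences and saturation can outweigh small differences in reactivity. Choose several bright representatives as candidate tags, and pick the final one by how well it labels on your protein.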